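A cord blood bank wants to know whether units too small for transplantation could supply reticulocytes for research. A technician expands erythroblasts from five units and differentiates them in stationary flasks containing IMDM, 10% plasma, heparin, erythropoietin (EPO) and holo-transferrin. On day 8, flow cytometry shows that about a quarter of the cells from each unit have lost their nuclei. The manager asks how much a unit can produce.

**1. What would a hasty estimate get wrong?**

It would treat one quarter as the cells' limit. IMDM differs from blood in salts and nutrients, and can roughly halve day 8 enucleation despite added plasma. Human plasma-like medium (HPLM) can raise both enucleation and cell numbers. Agreement among units cannot expose a limitation they all share.

**2. What should the technician do?**

Divide cells from at least three units between IMDM and HPLM at equal density. Give both 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL EPO, which are sufficient supplements in HPLM. Refresh on days 3 and 6. HPLM supports cord erythroblasts, but the size of its advantage rests on limited evidence from adult cells, so this check matters.

**3. Which number should the manager receive?**

Report day 8 yield per input erythroblast, naming the medium: viable count × enucleated fraction ÷ cells seeded. Score CD235a-positive, DRAQ5-negative cells as enucleated, leave free nuclei out of the counts, and verify on cytospins.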